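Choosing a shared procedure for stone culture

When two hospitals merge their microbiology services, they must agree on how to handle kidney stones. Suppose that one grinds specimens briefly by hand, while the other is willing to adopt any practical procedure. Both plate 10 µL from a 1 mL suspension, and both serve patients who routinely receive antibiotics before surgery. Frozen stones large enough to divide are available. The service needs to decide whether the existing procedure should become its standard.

The deciding question is how well a procedure detects lightly colonized stones. With a plating limit of 100 CFU/mL, incomplete release can change the verdict from growth to no growth. One short burst of bead beating appears to uncover more cells than it damages, whereas cursory grinding may leave about a fourth of positive stones undetected. Beating is thus the better default, but the margin is poorly established and deserves a local test.

Randomize equal-mass halves between grinding and beating, each in 1 mL of sterile buffer. Beat with metal beads in reinforced tubes for 15 seconds at roughly 8,000 rpm. Culture 10 µL per plate on blood and MacConkey agar for 48–72 hours at 37°C under 5% carbon dioxide, counting even single colonies.

If b of n stones grow only after beating and c only after grinding, the gain is (b − c)/n. Use the exact McNemar test, under which six disagreements, all in one direction, reach significance. Before accepting extra positives, examine portion weights, processing blanks and the patients' urine isolates.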